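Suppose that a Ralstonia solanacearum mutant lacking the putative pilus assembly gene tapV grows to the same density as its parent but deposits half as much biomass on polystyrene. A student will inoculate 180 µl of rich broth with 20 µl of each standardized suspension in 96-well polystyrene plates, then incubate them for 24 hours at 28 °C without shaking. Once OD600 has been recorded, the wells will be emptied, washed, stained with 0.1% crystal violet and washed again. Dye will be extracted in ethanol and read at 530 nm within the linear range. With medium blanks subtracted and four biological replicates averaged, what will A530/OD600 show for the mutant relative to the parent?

The mutant's A530/OD600 will be about half that of the parent.

Crystal violet binds to the cells and matrix that remain attached to the polystyrene after washing. Ethanol releases the bound dye, and within the linear range the blank-corrected A530 is approximately proportional to the attached biomass. Half as much biomass therefore gives about half the A530. Subtracting the medium blanks removes the contribution of dye retained by the plastic itself, which would otherwise make the two strains look more alike.

The OD600, recorded before the wells are emptied, measures culture growth. Both strains reach the same density, so dividing by it leaves the twofold difference intact. For illustration, if both have an OD600 of 1.0, and the A530 is 0.8 for the parent and 0.4 for the mutant, the normalized values are 0.8 and 0.4.

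One might wonder whether cells that fail to attach would stay in suspension and raise the mutant's OD600. However, the attached film is normally a small fraction of the population in a well of rich broth, and the densities here are equal, so this would not appreciably move the ratio.

The four biological replicates will show some scatter from washing and staining, but the mutant's mean should lie near 50% of the parent's. This indicates reduced biofilm formation under these conditions that is not explained by poorer growth.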